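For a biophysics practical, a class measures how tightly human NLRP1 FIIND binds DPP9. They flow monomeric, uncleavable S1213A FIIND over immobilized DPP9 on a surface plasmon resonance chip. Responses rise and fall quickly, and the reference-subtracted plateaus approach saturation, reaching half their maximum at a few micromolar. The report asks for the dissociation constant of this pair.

**1. When does FIIND binding mislead?**

It misleads when taken as proof of ternary assembly. Even cleaved FIIND releases too little UPA, so that complex requires separately expressed UPA.

**2. Does that affect this practical?**

No. The class wants the affinity of uncleavable FIIND for DPP9, a binary interaction that needs no free UPA.

**3. How should they proceed?**

They should fit the plateaus normally to R = Rmax × F/(Kd + F), where F is the FIIND concentration. Laboratories' results differ, so they should check the residuals and repeat the series.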